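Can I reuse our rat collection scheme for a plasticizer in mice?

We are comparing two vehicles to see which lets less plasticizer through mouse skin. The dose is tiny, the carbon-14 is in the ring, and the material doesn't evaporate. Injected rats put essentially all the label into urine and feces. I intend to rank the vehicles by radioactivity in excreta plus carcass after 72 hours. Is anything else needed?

Yes, collect breath with both vehicles. Mice can turn ring label into CO₂ even when rats scarcely do, and feeding it to mice first won't establish a maximum for skin dosing. Perhaps a quarter of uptake could escape uncounted, although evidence for that size is limited.

Use sealed flow-through chambers venting through two isopropanol traps and then two 1 N NaOH traps, on ice. Swap them at 4, 8, 12 and 24 hours, then daily. Add the exhaled label to each animal's absorbed total before ranking the vehicles.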